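Spectroscopists who see no trace of an intermediate tend to assume that it decays too quickly to catch. But a method that detects molecules by ejecting their electrons can miss even a slow intermediate, possibly because its light pulse has too little energy to ionise that state.

Surveys of DNA in deep rock have a comparable gap. Contaminants are flagged using lists drawn mainly from bacteria, so stray archaea go unflagged and seem native. Each screen covers fewer forms than its user supposes.

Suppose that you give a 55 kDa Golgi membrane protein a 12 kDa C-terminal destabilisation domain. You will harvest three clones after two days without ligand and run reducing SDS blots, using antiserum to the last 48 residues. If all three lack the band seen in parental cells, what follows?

Here too, detection has been established for just one form, and any form outside its reach will look absent. The fusion may be your unseen intermediate, in which case all three clones could appear depleted without losing any protein.

A terminal tag can leave a tail antiserum with no detectable binding, although the whole immunogen is present and denatured. Loss of the free terminus is the probable reason, and the frequency is unknown. Conclude nothing until you have done the following.

1. Run parental cells beside each clone, with and without ligand.
2. Probe replicate blots with the antiserum and an antibody against a distant region.
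3. Require a band near 67 kDa with ligand. If neither antibody finds it, expression is unconfirmed.
4. Report depletion only if that band falls without ligand.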